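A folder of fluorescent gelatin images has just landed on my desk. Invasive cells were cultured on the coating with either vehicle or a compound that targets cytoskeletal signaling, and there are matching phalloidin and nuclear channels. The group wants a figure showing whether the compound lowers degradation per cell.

This compound might change how hard cells tug, so some black areas could be rips, which would make real inhibition look weaker or even reversed. Clean controls can't rule that out. I will first search every condition's raw images, blinded, for abrupt gaps bordered by bright, rumpled gelatin. Those regions get their own tally and are removed before background correction and thresholding. I will divide the remaining dark area by the remaining nuclei and state how many cells I lost. Looks aren't proof, so I will check whether uncertain gaps still form under GM6001, as rips should.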